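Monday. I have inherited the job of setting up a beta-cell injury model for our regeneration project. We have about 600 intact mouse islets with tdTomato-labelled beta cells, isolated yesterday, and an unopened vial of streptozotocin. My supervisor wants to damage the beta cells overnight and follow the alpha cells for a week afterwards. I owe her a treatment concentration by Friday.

My instinct is to dose high and trust GLUT2 to spare the alpha cells. But the window is narrow: over 16 hours, about 1 mM should be selective, while 1.5 mM can leave almost nothing alive. Switching to TNF-alpha, IL-1beta and interferon-gamma would not solve this, since that mix kills both populations. A caspase blot would not tell me whose death I was seeing.

I will therefore give rested islets vehicle or 0.5, 1.0 or 1.5 mM fresh drug, 90 islets apiece, for 16 hours. After photographing them, I will trypsinize and keep the medium with its dead cells. Flow cytometry with a bright viability dye will give me live red, live non-red and dead counts. Dead cells lose their colour, so I can only judge each type by its survivors.

For each, I need live percentage of the total, dead included, divided by the same percentage in vehicle. Beads will check recovery. I want beta down and non-beta near one. The expected doses are thinly supported, so I will repeat this on another isolation.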